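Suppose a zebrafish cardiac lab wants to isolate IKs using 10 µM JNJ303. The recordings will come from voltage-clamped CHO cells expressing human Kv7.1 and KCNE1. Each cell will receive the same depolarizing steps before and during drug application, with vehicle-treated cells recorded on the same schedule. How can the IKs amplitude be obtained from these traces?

At each voltage, the recorded current is I(before) = IKs + I(background). If the drug blocks a fraction f of IKs and background stays constant, I(drug) = (1 − f) × IKs + I(background). Subtraction leaves f × IKs.

With expressed zebrafish channels, f is near zero at 10 µM, which is why JNJ303 prolongation in zebrafish ventricle cannot identify IKs. These cells express the human channel, which is potently blocked, so f approaches one and the current is measured directly.

Use JNJ303 as planned, check vehicle cells for rundown, and report the difference current as IKs.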